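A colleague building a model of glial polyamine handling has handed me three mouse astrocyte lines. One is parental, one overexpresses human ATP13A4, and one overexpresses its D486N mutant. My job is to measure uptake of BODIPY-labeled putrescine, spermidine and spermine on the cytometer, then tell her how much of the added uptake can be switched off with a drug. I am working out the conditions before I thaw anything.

The step that matters most is to pretreat with 10 µM methylglyoxal bis(guanylhydrazone), known as MGBG, for 30 minutes. It is a spermidine analog and competes for uptake. Habit would have me use benzyl viologen, but its ability to suppress native uptake in one line does not guarantee any effect on ATP13A4 overexpressers in another. It may act on an earlier, cell-specific step, though that is unproven. Subtracting its signal from vehicle could make a very active transporter look idle.

I will plate all three lines with and without blocker. The medium gets heat-inactivated serum to limit polyamine oxidation. I will leave out aminoguanidine as a precaution, since it inhibits nitric oxide synthase, which supports endosomal uptake. After pretreatment, I will add each probe separately at 1 µM for two hours, wash, and record mean fluorescence.

I need a viability check and short exposures, because overexpression sensitizes cells to MGBG. Flooding them with unlabeled spermidine or spermine would be risky too, as even around 1 µM can cost about half their viability within a day.

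After subtracting background, I will take wild-type vehicle minus mutant vehicle as the transporter's signal. The fraction blocked is then 1 − (wild-type treated − mutant treated)/(wild-type vehicle − mutant vehicle).

I expect wild-type fluorescence to fall while the other two lines barely move. Blockade may be partial, in which case I can titrate within tolerated doses. If a drug does nothing despite a wide gap between wild type and mutant, I will doubt the drug and trust the gap.

Support for this choice in overexpressers comes from a single breast epithelial background, without purified protein tests, so my astrocyte pilot will also include benzyl viologen at 1 mM for 90 minutes. My report will note that MGBG is not specific to ATP13A4 and also inhibits S-adenosylmethionine decarboxylase.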